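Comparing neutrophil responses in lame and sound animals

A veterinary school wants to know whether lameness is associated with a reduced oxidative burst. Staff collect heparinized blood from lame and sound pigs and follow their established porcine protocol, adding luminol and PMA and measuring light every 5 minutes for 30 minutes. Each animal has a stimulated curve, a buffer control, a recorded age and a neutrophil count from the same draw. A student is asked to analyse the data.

A light curve can describe peak response only if the recording includes the peak. This becomes a problem when a short schedule is carried over to horse whole blood, which peaks at around 50–60 minutes with about 0.9 µM PMA at 37.5 °C and needs at least 90 minutes of recording. These samples come from pigs, tested under a protocol established for that species. Pig blood peaks at about 10–15 minutes, so the 30-minute record is suitable and the analysis proceeds as usual.

1. Specify the primary analysis before comparing groups. Here it is a repeated-measures model of light per neutrophil. Choosing afterwards among raw readings, corrected readings and areas invites a chance finding.
2. Plot each stimulated curve beside its control. Look for the ordinary early rise and fall, and for faults such as a missed reagent addition.
3. Divide every reading by that pig's neutrophil count. Total light reflects the number of cells as well as their activity, and lame animals may have different counts.
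4. Fit a mixed model with group, time as a categorical factor, and their interaction. Include a random intercept per pig and autoregressive errors, because readings from one animal are related and neighbouring readings especially so.
5. Fit the model with and without age, using maximum likelihood, and retain the version with the lower AIC.
6. Calculate each pig's peak height and area under the curve. For the area, average each pair of adjacent corrected readings, multiply by 5 minutes and add the results. Treat both summaries as secondary, since they carry much the same information.
7. Report the group curves and estimated differences with confidence intervals, along with the PMA concentration, temperature and recording length.

A lower curve in lame pigs can then be read as a smaller burst per neutrophil, although attributing it to stress would require separate evidence. The existing recordings are sufficient for the comparison.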